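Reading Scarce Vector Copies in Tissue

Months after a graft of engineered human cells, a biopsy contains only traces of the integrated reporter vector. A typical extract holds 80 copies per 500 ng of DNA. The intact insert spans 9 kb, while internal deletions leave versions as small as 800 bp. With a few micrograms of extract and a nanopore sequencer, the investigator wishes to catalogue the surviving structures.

The decisive step is to divide amplification into short rounds separated by purification. Raising a ratio of guessed per-cycle gains to the fortieth power predicts overwhelming dominance by deleted copies and encourages wasteful size fractionation. For a divided reaction, that forecast is much too gloomy. Renewed reagents and removal of primer artifacts probably sustain long products, although the mechanism is unproven.

1. Set up about six independent 50 µl reactions, each with 500 ng of DNA, LongAmp Taq and outer primers. Run six cycles and clean with 1.0× beads.
2. Label both ends in two cycles with nested primers bearing unique molecular identifiers (UMIs) and universal tails. Clean with 0.9× beads in a buffer favoring fragments above 1.5–2 kb.
3. Amplify all the labeled product with universal primers for ten cycles, extending for ten minutes at 65°C.
4. Purify with 1.0× beads, elute in 30 µl, and seed fresh mix with 10 µl. Continue until four rounds are complete.
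5. Inspect a gel, expecting multiple bands up to full length. Brightness reflects mass, so calculate library input as fmol ≈ 1,515 × ng / mean length in bp.
6. Sequence with filters that admit the shortest target. Group reads by UMI pair, discard chimeric pairings, and aim for about 15 reads per consensus.
7. Merge similarly sized sequences above 99.5% identity, since pre-amplification gives each original several UMIs. Only recurrence in separate reactions indicates multiple original copies.

Expect to recover roughly one copy in eight. Nearly identical elements will merge, primer mismatches cause dropouts, and a preserved size range does not establish unbiased abundance. Experience is limited to proviruses in human DNA, so other genomes need a pilot. Compare deduplicated lengths with a small limiting-dilution set, which itself misses some long templates, and fractionate only if long products prove absent.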